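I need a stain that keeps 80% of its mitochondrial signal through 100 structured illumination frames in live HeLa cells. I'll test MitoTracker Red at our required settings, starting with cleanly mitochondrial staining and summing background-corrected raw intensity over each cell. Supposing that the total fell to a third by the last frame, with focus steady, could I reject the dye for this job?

You would be judging one compartment by a total that also includes any label that has left it. Such totals can conceal losses. Under illumination, this dye can pass from mitochondria into the endoplasmic reticulum and remain fluorescent, and it may well do so in your cells.

Consider the direction of that error, however. It can make a failing dye appear to pass, whereas your supposed result is already a failure. Essentially all the light starts in mitochondria, and they cannot finish with more than the entire cell contains. They would retain a third at most, far short of 80%.

So yes, the whole-cell result would be enough. Reject the dye at those settings without further analysis.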